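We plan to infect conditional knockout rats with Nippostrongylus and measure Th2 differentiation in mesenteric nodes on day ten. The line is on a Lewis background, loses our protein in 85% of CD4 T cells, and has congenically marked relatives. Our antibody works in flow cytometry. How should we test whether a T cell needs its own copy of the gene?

Your cells help make the signal that drives their differentiation. When most of such a population is disabled, even its intact members may go uninstructed. Here the signal is IL-4, and the intact members are the 15% that escape deletion. In mice, escapers can fail alongside deleted cells, probably for lack of IL-4. I would suspect the same in rats, which could make a necessary gene look dispensable within the cell.

Check escapers against separate, equally infected controls. If they are impaired, their resemblance to deleted cells cannot exclude an intrinsic requirement. Let mixed chimeras decide: give irradiated hosts equal amounts of control and mutant marrow, with all three distinguishable, and allow at least eight weeks, confirming reconstitution before infection. Compare the donors' GATA3+ IL-4+ frequencies within each rat. Mutant cells that lag beside robustly responding controls have an intrinsic defect.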